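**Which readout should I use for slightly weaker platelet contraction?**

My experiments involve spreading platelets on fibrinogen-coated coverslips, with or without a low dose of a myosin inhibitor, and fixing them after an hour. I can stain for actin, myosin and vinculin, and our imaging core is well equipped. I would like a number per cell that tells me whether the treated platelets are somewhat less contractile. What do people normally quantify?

**Best answer**

Most people quantify spread area, circularity, actin alignment and adhesion length, and all of these underestimate a mild defect. A platelet can lose about half its traction and still look normal, apparently because assembling the cytoskeleton takes little myosin activity. Measuring length at higher resolution will not rescue you. What loosens is the molecular packing within adhesions and bundles, so use super-resolution to measure that.

1. Set up vehicle and 3 µM blebbistatin as a benchmark. Stain and image all of a donor's conditions together with the same settings, since intensities and counts depend on both labelling and acquisition.
2. Acquire STED images of phalloidin at about 20 nm per pixel. Take line profiles at right angles to bundles and calculate background-subtracted integrated intensity divided by width. Stick to one width definition, such as full width at half maximum. Inhibition should lower the value.
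3. Co-stain myosin IIA, segment its clusters in STED with a constant threshold, and report median cluster intensity per cell. Look for dimming.
4. On other coverslips, acquire STORM data for vinculin labelled with Alexa Fluor 647, using the same blinking correction throughout. Apply DBSCAN to regions within adhesions, initially with a 17 nm radius and a 15-point minimum. Check these against your precision and control background, lock them, and test neighbouring values.
5. Report clusters per adhesion area, cluster area, localisations per cluster, and localisations divided by cluster area. Expect bigger, more thinly populated clusters, but do not read localisations as molecules.
6. Keep length, alignment and spread area as controls. Ragged outlines, lost alignment and extra actin nodules suggest stronger inhibition.
7. Pick regions blind in roughly 20 to 50 cells per condition, average within each cell, and compare donor summaries as pairs.

These expectations rest on little data, so pilot the effect size and donor variation. Packing is a proxy, so verify reduced force on micropost arrays.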